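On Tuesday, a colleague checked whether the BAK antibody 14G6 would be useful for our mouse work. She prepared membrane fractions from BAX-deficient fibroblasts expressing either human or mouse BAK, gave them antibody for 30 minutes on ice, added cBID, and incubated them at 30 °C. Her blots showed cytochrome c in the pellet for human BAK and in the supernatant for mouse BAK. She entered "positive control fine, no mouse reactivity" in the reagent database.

Cytochrome c release is irreversible, so these blots show only whether the antibody bound in time to stop it. 14G6 binds mouse BAK more slowly and weakly than human BAK, and ice leaves much of the mouse protein free. Warming after cBID addition is too late, because activation dismantles the epitope. The human lanes confirm that the antibody is active without showing that the protocol suits mouse BAK.

The slow binding may reflect a loop that must move aside, although that explanation is unproven. Similar epitope sequences would not rule it out.

She should repeat the experiment with one main change: incubate each 50 µL fraction with 5 µg of 14G6 for 30 minutes at 30 °C, and only then add cBID. Both species need parallel tubes on ice. They also need warmed tubes lacking cBID, with and without antibody, since heat can activate BAK. A native gel after each pre-incubation will show whether binding rises along with protection.

Meanwhile, the database should read "inconclusive for mouse, pre-incubated on ice only."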